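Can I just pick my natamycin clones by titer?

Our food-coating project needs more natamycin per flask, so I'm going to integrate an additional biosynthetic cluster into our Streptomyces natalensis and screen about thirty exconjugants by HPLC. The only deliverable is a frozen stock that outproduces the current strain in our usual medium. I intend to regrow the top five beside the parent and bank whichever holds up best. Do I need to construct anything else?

A winner declared from the first screen could simply be a lucky flask, and your planned retest already deals with that. You don't need to construct anything else.

Further strains become necessary when someone wants to say that titer rose because there are two clusters. An integration alters both the number of copies and their chromosomal setting, and in Streptomyces a single moved cluster can sometimes deliver the entire increase. Experience with that is mixed across labs, so anyone making the claim should test one verified copy in their own cluster-deleted strain.

Your deliverable is a stock that makes more natamycin. You would choose the same clone whatever caused its improvement, so that work could not change your decision.

Run the screen, then grow your five candidates from fresh seed cultures in replicate flasks, with the parent in the same batch and the medium you normally use. Rank them on those retest titers. Bank the best clone whose advantage holds, and record its retested yield with the stock.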